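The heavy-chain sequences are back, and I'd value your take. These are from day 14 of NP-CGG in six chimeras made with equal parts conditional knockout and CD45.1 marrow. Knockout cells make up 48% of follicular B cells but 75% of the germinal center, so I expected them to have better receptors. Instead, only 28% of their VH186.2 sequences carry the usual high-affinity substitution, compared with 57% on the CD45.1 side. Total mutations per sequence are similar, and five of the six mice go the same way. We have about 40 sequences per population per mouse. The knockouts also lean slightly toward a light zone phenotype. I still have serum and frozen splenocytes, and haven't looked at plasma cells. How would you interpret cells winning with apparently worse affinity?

I'd suspect the knockout lowers the threshold for selection, perhaps by capturing more Tfh help or surviving on less, so mediocre receptors suffice. But the gap could also come from the CD45.1 cells, if only their best survive the competition, so 57% may be unusually high. The light zone lean is compatible with either, and similar mutation loads argue against defective hypermutation.

Before calling knockout maturation impaired, run littermate control/CD45.1 chimeras alongside your mix, matching the partner marrow, ratio and immunization. Compare knockout with control, and CD45.1 with CD45.1, to see which side has shifted. Knockout-only chimeras would show whether the effect needs competitors. Keep mice as your replicates and collapse clonal duplicates.

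The main alternative is that high-affinity knockouts leave as plasma cells, or that poor exit swells their germinal center share. Use the frozen splenocytes first to measure each donor's plasma cell and memory contribution and sequence them, allowing for poor plasma cell recovery. Serum NP2/NP25 binding gives overall affinity, but can't separate donors unless their allotypes differ.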